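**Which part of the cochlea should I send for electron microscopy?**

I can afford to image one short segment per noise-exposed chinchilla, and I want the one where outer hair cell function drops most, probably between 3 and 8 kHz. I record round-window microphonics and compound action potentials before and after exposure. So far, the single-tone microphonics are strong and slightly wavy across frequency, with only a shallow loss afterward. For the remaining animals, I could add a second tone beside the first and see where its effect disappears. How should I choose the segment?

**Best answer**

Map the loss with tones about an octave apart, and choose the segment from the higher tone's frequency.

A suppressor beside the probe isolates cells whose currents mostly cancel. At 4 kHz, their contribution is about 18 dB below the whole microphonic, which is still enough to make your curves wavy. A suppressor an octave higher reaches more basal cells, whose probe-driven currents add, giving a signal only about 8 dB down. That signal comes from the suppressor's place, so labeling it by probe frequency would have you cutting an octave too far toward the apex.

1. Sweep the suppressor from about 2.5 to 10 kHz, with the probe at that frequency divided by 2.1.
2. Use separate speakers, starting at 55 dB SPL for the suppressor and 30 dB SPL for the probe. Modeling suggests that intense suppressors may hide lost amplification and blur the map.
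3. Calculate residual = CM(probe) − CM(probe + suppressor), where CM is the complex microphonic amplitude at the probe frequency.
4. To match the probe-alone signal-to-noise ratio with a residual D dB down, multiply the averages per condition by 2 × 10^(D/10), assuming independent noise. That means about 13 times as many, versus 125 with close tones. Pilot several neighboring frequencies.
5. Take half the difference between repeats as noise. Accept baselines at least 6 dB above it that repeat within about 5 dB.
6. Check probes below about 2 kHz for steep phase slopes, which suggest neural contamination.
7. Repeat after exposure and plot the change against suppressor frequency. Expect roughly a 15-dB drop for a 35-dB threshold notch.
8. Convert the frequency of greatest loss to position using a chinchilla cochlear map.

The evidence for this localization is limited and does not cover apical damage. Before cutting, check that a second frequency ratio and your action potential threshold shifts point to the same place.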